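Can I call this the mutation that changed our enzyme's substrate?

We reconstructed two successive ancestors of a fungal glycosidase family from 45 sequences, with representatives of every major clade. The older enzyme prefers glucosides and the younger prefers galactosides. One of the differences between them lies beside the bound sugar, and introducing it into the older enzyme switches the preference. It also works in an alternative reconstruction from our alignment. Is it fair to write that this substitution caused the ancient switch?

Best answer: You have shown that it can cause the switch, but it may never have occurred on that branch. If your few descendants acquired the residue separately, reconstruction can merge those later gains into one early event. The mutant would work either way, and your alternative ancestor inherits the same sampling gaps.

The most useful thing you can do is add sequences. Collect every usable homolog, including those in transcriptomes, with particular attention to early-branching members within each clade and to close outgroups. Rebuild the tree and both ancestors, and list their differences afresh. Check your site's posterior probabilities at both nodes and count its origins. Absence from early branches, with presence in separate nested clades, suggests convergence. Then assay the revised candidates in the revised older enzyme.

Evidence for this problem comes from one family, so no safe sample size is known. Subsample your enlarged alignment to see whether the placement settles. If dense sampling supports one origin on that branch and the effect holds, write "likely cause." Meanwhile, write "sufficient in the reconstructed background, with timing dependent on current sampling."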